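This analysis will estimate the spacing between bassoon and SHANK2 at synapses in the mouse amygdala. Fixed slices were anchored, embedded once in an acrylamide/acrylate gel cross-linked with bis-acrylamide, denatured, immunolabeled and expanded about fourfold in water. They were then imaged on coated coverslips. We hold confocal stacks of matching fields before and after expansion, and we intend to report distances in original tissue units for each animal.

The slices were embedded only once. Vinyl groups left by half-reacted bis-acrylamide become a concern when another gel polymerizes inside an uncleaved one, because they can bond the networks and hinder swelling. That is when they should be consumed between castings with ammonium persulfate and TEMED in monomer-free water. Here no later network exists, so the standard analysis applies. We will register the paired stacks, obtain each gel's linear expansion factor and inspect residual distortion. We will then divide peak-to-peak distances by that factor and summarize them by animal.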